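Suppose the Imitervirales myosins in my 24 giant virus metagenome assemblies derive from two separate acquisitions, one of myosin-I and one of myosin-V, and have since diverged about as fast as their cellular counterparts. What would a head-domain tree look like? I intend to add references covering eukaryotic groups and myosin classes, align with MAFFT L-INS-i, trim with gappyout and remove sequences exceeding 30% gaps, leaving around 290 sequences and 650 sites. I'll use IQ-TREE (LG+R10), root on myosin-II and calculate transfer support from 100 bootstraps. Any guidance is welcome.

I start from the fact that myosin-I and myosin-V separated early in eukaryotic evolution, and their head domains retain clear class signatures. A viral copy should carry its donor's signature, and 650 sites should be ample to recover it.

My main question is whether long-branch attraction could pull the two viral groups together and mimic a single acquisition. That would need much faster evolution or a strong shared compositional bias. With rates like those of cellular myosins and dense reference sampling, I see little chance of it overriding the class signal, even under LG+R10.

I also wonder about the gap filter, since metagenomic genes can be truncated. It would have to remove every member of one group to hide an acquisition, which is unlikely and easily checked in the retained list.

So I expect two separate viral clades, one within myosin-I and the other within myosin-V, on the side of the tree shared with the related myosin-XI. Both should have ordinary branch lengths and probably high transfer support. Rooting on myosin-II will not alter their separation. The exact donor lineages and the deep backbone may remain poorly resolved, but the planned analysis should show the two origins.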